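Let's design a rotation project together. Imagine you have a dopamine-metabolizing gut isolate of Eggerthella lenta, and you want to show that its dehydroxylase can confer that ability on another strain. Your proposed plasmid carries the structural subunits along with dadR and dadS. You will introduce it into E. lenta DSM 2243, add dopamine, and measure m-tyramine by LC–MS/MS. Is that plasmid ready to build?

Some of you will want to make the insert bigger, because you remember what happens in Gordonibacter urolithinfaciens. In that organism, the subunits and regulators of this very enzyme give no activity. The host does not functionally replace the accessory genes, so you have to deliver dadhA through dadhI along with both regulators.

Now look at where our plasmid is going. The recipient is E. lenta DSM 2243, and in that strain the subunits and regulators are sufficient for dopamine dehydroxylation. We can rely on that without settling what each accessory protein does. Adding the rest of the cluster would give our rotation student a longer assembly that the question does not call for.

So the experiment is the ordinary one. You grow the recipient with your plasmid, the recipient with empty vector, and the original isolate, and you give all three dopamine. The isolate shows that your conditions allow the reaction, and the empty vector tells you the background. Product above that background shows that your genes confer the activity. Go ahead and build the plasmid as drawn.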